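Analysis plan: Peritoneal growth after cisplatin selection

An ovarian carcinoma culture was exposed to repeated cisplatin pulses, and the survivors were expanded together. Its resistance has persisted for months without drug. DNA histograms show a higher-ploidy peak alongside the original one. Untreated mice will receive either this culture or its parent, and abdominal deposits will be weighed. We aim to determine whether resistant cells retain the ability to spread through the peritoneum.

The primary outcome will be each deposit's higher-ploidy fraction minus that of the injected batch. Weight alone is insufficient, because a resistant culture can retain parental-like cells that generate most deposits in an untreated host.

Before injection, we will sort both populations, test their resistance and profile their copy number. If ploidy does not distinguish resistant cells, we will seek another heritable marker. The inoculum will be sampled on injection day.

Each deposit will be collected unfixed, with part frozen for DNA and the remainder processed for DAPI cytometry. DNA index will equal the G1 peak position divided by that of human lymphocytes. Fractions will be calculated among human tumor nuclei after removing doublets and mouse stroma and accounting for overlapping G2/M cells. A population-specific copy-number change will distinguish replacement from chromosome loss.

Spread will be ascribed only to recovered populations, and deposits without composition data will remain unassigned. Depletion will indicate a disadvantage in this mixture and host. Any claim about growth alone will require separate injection of purified, retested cells.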